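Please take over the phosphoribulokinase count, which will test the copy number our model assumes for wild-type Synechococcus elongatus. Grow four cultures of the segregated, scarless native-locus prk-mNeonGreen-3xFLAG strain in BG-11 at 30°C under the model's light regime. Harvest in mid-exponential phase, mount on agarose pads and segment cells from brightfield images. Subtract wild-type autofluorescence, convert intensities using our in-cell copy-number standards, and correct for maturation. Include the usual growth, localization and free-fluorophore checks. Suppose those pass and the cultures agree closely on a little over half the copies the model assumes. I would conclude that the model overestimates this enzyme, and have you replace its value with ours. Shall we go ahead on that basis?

The gap to be explained is nearly twofold, so each possible bias should be compared with that. Maturation of mNeonGreen takes roughly tens of minutes, against a doubling time of many hours, leaving a small dark fraction that is already corrected for. Photosynthetic pigments absorb some excitation and emission light, but across a cell about a micrometre wide the loss is probably around a tenth or less. Autofluorescence is subtracted, and the free-fluorophore check addresses cleavage. None of these is likely to halve the count.

The larger uncertainty is that the measurement concerns a fusion protein, while the model concerns the wild-type enzyme. The tag adds roughly 30 kDa to a subunit of roughly 38 kDa and lengthens its transcript. Scarless insertion preserves the promoter, and segregation removes untagged copies, but neither preserves transcript stability, folding yield or protein lifetime. If the native enzyme is lost mainly by dilution, with a doubling time of perhaps twelve hours, a tag-induced degradation half-life of about fifteen hours would lower abundance to roughly 55%. Complete degradation or reduced synthesis would leave no free fluorophore to detect.

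Normal growth offers little protection here. Phosphoribulokinase probably has capacity well above the flux required under moderate light, and its regulation by CP12 and metabolites allows activity to compensate for lower abundance. Cells with half the usual amount could therefore grow normally and localize it correctly. All four cultures would share that bias and still agree closely.

The imaging can go ahead, but replacing the model's value should wait for one addition. Compare phosphoribulokinase abundance in tagged and wild-type cultures grown side by side, using targeted mass spectrometry of shared native peptides. If the levels match, replacement is reasonably well supported; if they differ, rescale the count by that ratio before judging the model. It is uncertain whether the tag lowers abundance, but quite clear that the planned checks could miss it.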